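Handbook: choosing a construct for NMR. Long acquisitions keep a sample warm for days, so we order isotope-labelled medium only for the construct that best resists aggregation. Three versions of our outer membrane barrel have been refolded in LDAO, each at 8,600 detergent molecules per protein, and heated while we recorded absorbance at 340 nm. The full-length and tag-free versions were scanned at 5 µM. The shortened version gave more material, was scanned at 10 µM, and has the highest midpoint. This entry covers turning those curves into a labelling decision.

The shortened construct was heated in 2% LDAO, while its rivals had 1%. Extra detergent can protect more than extra protein harms, even with plenty of spare micelles, so its lead may come from the recipe.

1. Hold the order, because a shared ratio does not justify this ranking.
2. Rescan independent refoldings of all three at 5 µM, 1% LDAO and 1°C/min against matched blanks, so that only the construct differs. First check circular dichroism and look for oligomers, since poor folding confounds the comparison.
3. Scan the leader at 5, 10 and 25 µM in 1% LDAO to isolate the effect of protein.
4. Also scan it at 2.5, 5, 10 and 20 µM in 0.5, 1, 2 and 4% LDAO, respectively. These midpoints may rise while those in step 3 fall. The evidence for that pattern is narrow, so measure both.
5. Fit sigmoids and rank the constructs using step 2. Confirm the choice with unlabelled protein under actual NMR conditions, because dilute trends may not extend that far.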